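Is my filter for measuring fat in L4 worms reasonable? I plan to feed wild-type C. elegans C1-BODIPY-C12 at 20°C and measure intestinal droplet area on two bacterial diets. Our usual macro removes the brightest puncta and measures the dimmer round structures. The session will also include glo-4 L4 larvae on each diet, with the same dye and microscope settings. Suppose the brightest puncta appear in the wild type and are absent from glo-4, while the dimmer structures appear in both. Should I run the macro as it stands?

Yes. With that result, the brightest puncta should be excluded as gut granules.

Such a filter does damage in newly formed daf-2 dauers that have eaten this dye from L1 at 25°C. Their bright structures are mostly lipid droplets, and the pattern remains when a glo-4 mutation takes the gut granules away. Filtering those images discards the very thing being measured.

In your example, the bright puncta disappear in animals that lack gut granules, with stage, diet, dye and settings all matched. That is direct evidence about your own samples. It is still unresolved whether dauers and late larvae differ because of stage, genotype or protocol, but your decision is the same under any of those explanations. It rests on the disappearance of the puncta, and does not require granules to dominate in every L4 experiment.

Carry on with the ordinary analysis.

1. Collect the animals on both diets at the same point in L4. Go by developmental appearance, since diet can change growth rate.
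2. Keep the dye concentration, laser power, gain and imaged region of the intestine constant, and avoid saturating the detector.
3. Use the macro to mask the bright class of puncta that is missing from glo-4, applying the same rule to both diets.
4. Subtract background and outline the dimmer round structures outside that mask.
5. Add up their area and divide by the intestinal area imaged, giving one value for each worm.
6. Compare those values between diets, and state in your methods that the excluded puncta were absent from matched glo-4 larvae.

Keeping the bright puncta here would mix lysosome-related organelles into your fat measurement, so a diet that altered granules could appear to alter fat storage. Run the macro as it stands and leave them out.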